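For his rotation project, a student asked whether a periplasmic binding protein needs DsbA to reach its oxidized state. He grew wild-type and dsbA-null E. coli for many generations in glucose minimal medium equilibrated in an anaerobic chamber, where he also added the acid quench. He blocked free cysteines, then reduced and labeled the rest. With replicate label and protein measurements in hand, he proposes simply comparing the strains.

His comparison is sound. Such measurements can understate DsbA dependence in aerated cultures, where some substrates acquire disulfides without the enzyme and look nearly normal in the mutant. That is when both strains should also be grown in filled, sealed tubes. These cells, however, grew and were quenched inside an anaerobic chamber, so air had no opportunity to conceal a defect. He should go ahead, calculate label per unit protein, and divide the wild-type value by the mutant value. The answer applies to the growth conditions he used.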